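A falling fluorescence trace from a silk and tissue-matrix mixture is easily misread as an absence of crosslinking. In fact, the matrix's own glow drops once peroxidase and peroxide are added, possibly through oxidation, and can mask the glow of new crosslinks. Subtracting the starting value misses this. More generally, the act of running an assay can alter its background.

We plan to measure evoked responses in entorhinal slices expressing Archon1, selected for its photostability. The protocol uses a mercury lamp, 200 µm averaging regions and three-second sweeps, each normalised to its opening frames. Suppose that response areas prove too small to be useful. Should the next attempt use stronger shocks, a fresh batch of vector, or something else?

This protocol also treats a mixed sample's initial glow as permanent, so any later loss is deducted from the response. The slice corresponds to the matrix, and illumination probably does what the reagents do. Healthy responses could then be blamed on poor labelling. One difference helps: the gel's control needs the reagents that start the reaction, whereas ours can keep the light and omit the shock.

Photostability measured in single cells under lasers does not predict drift in lamp-lit tissue. Expect Archon1 recordings to be dim and to fall by 4–5% per sweep, although the evidence is limited and autofluorescence is unproven as the cause. Before changing anything else:

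1. Record unstimulated sweeps in each field with identical lighting and duration.
2. Before filtering, calculate the loss as 100 × (start − end) / start.
3. Subtract the unstimulated trace from the stimulated one, divide by resting fluorescence, and remeasure the area.
4. Confirm that this correction levels an independent unstimulated sweep.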